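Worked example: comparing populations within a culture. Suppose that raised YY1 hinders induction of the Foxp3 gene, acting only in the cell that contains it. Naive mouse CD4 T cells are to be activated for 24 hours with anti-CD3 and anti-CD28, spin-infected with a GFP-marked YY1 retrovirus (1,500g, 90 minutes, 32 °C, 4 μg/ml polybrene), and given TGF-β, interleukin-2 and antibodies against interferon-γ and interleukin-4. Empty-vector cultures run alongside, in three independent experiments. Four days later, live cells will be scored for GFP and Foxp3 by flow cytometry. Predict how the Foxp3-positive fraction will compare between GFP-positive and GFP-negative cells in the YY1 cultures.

A naive T cell spends its first day receiving receptor and costimulatory signals, enlarging and preparing to divide. Without added TGF-β, it has little reason to express Foxp3. Ninety minutes of cool centrifugation with polybrene is a brief stress shared by cells that do and do not become infected. Back at 37 °C, the cell senses TGF-β within minutes, while the virus must reverse-transcribe, await mitosis and integrate before producing extra YY1, roughly 12 to 24 hours later.

This head start could allow Foxp3 induction before YY1 rises. To abolish the difference, however, most responding cells would have to become committed within that interval. Foxp3 induction builds over roughly two to three days, and newly induced expression remains dependent on continuing signals, so YY1 should be present for much of the relevant period. Early responders may escape and soften the effect. The day of activation before TGF-β may lower overall induction, but this applies to both populations and should leave an appreciable response.

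Infection also selects cells that divide early, so GFP-positive cells may differ in Foxp3 induction regardless of the insert. Among strongly stimulated cells scored four days later, this is likely to be a modest offset, and the same GFP comparison in empty-vector cultures measures it directly. At harvest, transduced cells and their descendants should still carry both YY1 and GFP, provided fixation for Foxp3 staining preserves the GFP signal. Their untransduced neighbours have shared the same cytokines without receiving any effect of the extra YY1.

The Foxp3-positive fraction should therefore be lower in GFP-positive than in GFP-negative cells in the YY1 cultures, probably as a partial reduction that is strongest in the brightest cells. The GFP-negative cells should resemble their empty-vector counterparts, and the empty-vector cultures should show little or no corresponding deficit in their GFP-positive population.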